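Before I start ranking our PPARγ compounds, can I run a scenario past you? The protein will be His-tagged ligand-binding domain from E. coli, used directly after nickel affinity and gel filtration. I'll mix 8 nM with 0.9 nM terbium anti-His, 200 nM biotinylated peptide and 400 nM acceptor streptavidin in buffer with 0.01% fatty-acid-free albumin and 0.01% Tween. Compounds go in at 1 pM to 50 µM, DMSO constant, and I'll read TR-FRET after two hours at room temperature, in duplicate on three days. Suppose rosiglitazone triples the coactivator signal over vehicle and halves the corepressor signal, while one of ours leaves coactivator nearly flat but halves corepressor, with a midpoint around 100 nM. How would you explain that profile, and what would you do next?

If this profile proved misleading despite good vehicle and rosiglitazone controls, I'd look first at the purification. PPARγ can carry bacterial fatty acids through nickel affinity and gel filtration, and they would be in every well, potentially raising basal coactivator binding and competing with your compound. To hide real agonism, though, they would have to occupy much of the receptor during the assay. Even one lipid per protein gives only 8 nM, against typically micromolar affinities, and your albumin provides roughly 1.5 µM of lipid-binding protein. After two hours the pocket should be largely free of them, so I wouldn't add a delipidation step.

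The other thing rosiglitazone can't reveal is interference specific to your compound, such as quenching or aggregation. That would have to halve one signal with a midpoint near 100 nM while sparing another that uses the same fluorophores and receptor. This is unlikely, and steady raw donor counts with a clean lower plateau would make it more so.

The likeliest explanation is that your compound binds PPARγ and disfavours corepressor binding without stabilising the active helix 12 conformation enough to recruit extra coactivator. Those effects are separable, and the profile fits a weak partial agonist or selective modulator. An inverse agonist would typically increase corepressor binding, while a strictly neutral ligand would change neither signal. The 100 nM midpoint is well above your receptor concentration, so it is useful for ranking, although it is an assay potency rather than a Kd.

Next, I'd titrate it against a fixed, submaximal rosiglitazone concentration, expecting coactivator signal to fall towards baseline while corepressor stays low. Then measure binding directly, try a few other coactivator peptides, and run a cell reporter or target-gene assay, where I'd expect weak activation alone and blunting of rosiglitazone. Rank the series on potency and plateau for both peptides, because coactivator recruitment alone would miss this compound.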